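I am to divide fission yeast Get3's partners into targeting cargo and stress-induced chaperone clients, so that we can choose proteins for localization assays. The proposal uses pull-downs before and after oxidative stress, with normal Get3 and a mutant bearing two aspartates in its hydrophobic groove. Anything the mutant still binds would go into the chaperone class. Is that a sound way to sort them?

That rule might put cargo in the wrong class. Groove aspartates in overexpressed human TRC40 spare golgin-84, conceivably by attracting its transmembrane histidine, whereas lysines cut its binding substantially. I shouldn't assume yeast Get3 is exempt. I'll add the matching lysine mutant and blot all survivors, regardless of sequence, beside the aspartate mutant, parent and empty vector in each condition, correcting for bait recovery. Above-background binding to both would only hint at another surface. Partners lost with either mutant stay among the cargo candidates for localization assays.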